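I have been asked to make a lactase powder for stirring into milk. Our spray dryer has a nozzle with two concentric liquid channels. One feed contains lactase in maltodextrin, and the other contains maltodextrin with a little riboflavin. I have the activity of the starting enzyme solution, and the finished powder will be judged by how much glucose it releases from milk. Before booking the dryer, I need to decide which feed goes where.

My first thought is to put the lactase in the center, with the other feed around it. Is there a reason not to?

That layout can cost yield when an enzyme is dried together with its own small substrate, as with alliinase and alliin. The substrate probably diffuses into the core, where the enzyme stays wet and active longest, and an unstable product is made too early and lost. For such a pair I would feed the enzyme outside.

Here the small molecule is riboflavin, which lactase does not act on. The lactose is in the milk and never enters the dryer. Riboflavin can diffuse wherever it likes without any substrate being spent.

So I will go ahead with lactase in the inner channel and the riboflavin feed in the outer, keeping the outlet temperature mild. I will dissolve the powder and compare its activity with that of the starting solution at the same enzyme loading. If activity is low, I will look at the drying temperature and the carrier. The finished batch goes into a sealed, dry container.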